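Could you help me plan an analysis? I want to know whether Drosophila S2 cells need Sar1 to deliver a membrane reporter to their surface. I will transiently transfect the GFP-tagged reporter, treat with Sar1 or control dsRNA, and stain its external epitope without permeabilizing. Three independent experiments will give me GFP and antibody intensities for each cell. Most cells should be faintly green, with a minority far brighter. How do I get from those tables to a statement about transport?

Compare knockdown with control among cells carrying similar amounts of reporter, and do so before you average or trim anything. An overall mean will mostly describe your faint majority, and it could conceal a larger defect in the bright minority.

This happens with the transport reporter VSVG in HeLa cells. On limited evidence, SEC23A knockdown costs modest expressers about a tenth of their surface transport and high expressers nearly a third. The reason is unsettled, and nobody can promise the same for Sar1 in fly cells, so let your own data answer.

1. Set up the staining and imaging so that neither the antibody labeling nor the detector saturates.
2. Retain all healthy, GFP-positive cells. That includes the very bright ones and any with no surface stain, which may be the ones where transport has failed.
3. Subtract background from both channels, then divide antibody signal by total GFP for each cell.
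4. Divide the cells into bins by total GFP. There is no standard boundary, so choose from your distribution before looking at treatment effects, and apply the same boundaries to both dsRNAs.
5. Within each bin, check that the two groups have similar GFP levels, then compare their transport ratios across your three experiments. Image more fields if the top bin is sparse.
6. Shift the boundaries and confirm that your conclusion holds.

Should a defect appear only in bright cells, it would not establish that Sar1 depletion has the same effect at natural cargo levels. Nor would it prove that cargo load is the cause, since bright cells may differ in other ways.

Use one pooled value only if the effect is flat across a well-sampled, unsaturated range and overall expression is similar between treatments. If the effect varies, report every bin with its expression range.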